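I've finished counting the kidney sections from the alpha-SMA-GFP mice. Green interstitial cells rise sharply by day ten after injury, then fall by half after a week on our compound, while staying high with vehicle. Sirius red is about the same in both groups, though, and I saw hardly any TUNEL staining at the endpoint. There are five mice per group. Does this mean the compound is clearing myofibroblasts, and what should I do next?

Not necessarily. GFP reports alpha-SMA promoter activity, so my best bet is that the cells remain but have turned it down. Earlier death is also possible, since endpoint TUNEL misses cells already cleared, as is reduced proliferation. Unchanged Sirius red fits all three because collagen turns over slowly.

First, stain your remaining sections for PDGFR-beta, alpha-SMA and Ki-67, counting blind with each mouse as one replicate. Preserved PDGFR-beta cell numbers with less GFP favor deactivation, while fewer cells suggest loss or reduced expansion.

Next, collect kidneys one to three days into treatment for cleaved caspase-3 and EdU, and at three to four weeks for Sirius red and hydroxyproline.

For firm evidence, label cells before treatment using Acta2-CreERT2 with a tdTomato reporter. Deactivated cells will stay red while losing alpha-SMA.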